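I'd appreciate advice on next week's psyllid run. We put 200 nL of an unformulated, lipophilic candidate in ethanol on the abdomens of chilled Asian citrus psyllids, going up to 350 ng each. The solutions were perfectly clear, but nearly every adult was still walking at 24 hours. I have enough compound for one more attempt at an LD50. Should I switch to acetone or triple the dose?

First add 0.01% (v/v) Tween-80 to the ethanol for every dose and control. Dilute a 1% stock a hundredfold in ethanol, and use that throughout your existing series. Clear solutions can still deliver very little through waxy cuticle, and neither of your options reliably fixes that. Surfactant can reveal activity at under a tenth of a dose that seemed useless. Evidence across compounds is thin, so include matched doses in plain ethanol with their own control. Change the solvent or raise the dose only if both versions fail.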